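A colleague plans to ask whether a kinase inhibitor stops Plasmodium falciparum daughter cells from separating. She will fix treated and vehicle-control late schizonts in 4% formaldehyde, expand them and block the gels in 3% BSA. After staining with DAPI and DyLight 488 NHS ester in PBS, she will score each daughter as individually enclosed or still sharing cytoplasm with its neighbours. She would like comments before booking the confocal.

Her score depends on seeing parasite plasma membranes, but dye in PBS highlights rhoptries and other protein-dense structures. Separated daughters with indistinct edges could be scored as joined. Including BSA in the dye solution brings out parasite, nuclear and red cell membranes, perhaps by altering where the dye reacts. Her blocking step will not do this.

She should stain the blocked gels with DAPI and 10 µg/mL dye in 3% BSA/PBS for 2.5 hours at room temperature, protected from light. I recommend proceeding with that recipe for both treated and control parasites.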